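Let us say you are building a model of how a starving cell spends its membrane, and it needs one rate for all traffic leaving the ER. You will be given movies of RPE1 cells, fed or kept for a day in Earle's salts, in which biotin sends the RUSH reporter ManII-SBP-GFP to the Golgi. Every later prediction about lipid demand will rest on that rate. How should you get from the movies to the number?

Each arrival time in those movies combines biotin uptake, unhooking and transport. After a day in Earle's salts, this reporter is still late, yet SLF-released ss-DsRed and endogenous ERGIC-53 are back to about fed rates. Release may be slower, or ManII itself may be. Either way, your model would wrongly slow every cargo. More RUSH reporters won't settle it, since they share the trigger. So time ss-DsRed's Golgi arrival and ERGIC-53's accumulation at new peripheral sites too, fed and starved. Lower the general rate only if all three slow.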